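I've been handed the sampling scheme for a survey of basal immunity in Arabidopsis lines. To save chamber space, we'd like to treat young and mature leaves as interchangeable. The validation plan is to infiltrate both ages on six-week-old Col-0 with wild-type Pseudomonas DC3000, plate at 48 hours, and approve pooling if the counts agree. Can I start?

What bothers me is that the test of sameness uses something that acts on the property being tested. A probe can reset a living system in all groups at once, with nothing obviously wrong. Slow calcium indicators do this in the mouse dentate gyrus, where strong expression makes the recorded neurons more excitable, so even the baseline is altered.

My indicator is a pathogen, and its coronatine probably turns down salicylic acid defences. That would favour agreement, the very result I'd take as permission. I could end up pooling leaves of unequal resistance, and later mistake a line's mix of leaf ages for a difference in immunity.

So the plan needs changing first. Equal wild-type growth can hide an age difference that a coronatine-deficient mutant reveals by growing more in young leaves. Other labs don't all find this, so I need to see what our plants do. I'll infiltrate both strains at OD600 0.0002, check day-zero counts, and take eight samples per age and strain in three independent runs. I'll approve pooling only if the confidence intervals for both strains exclude an age gap large enough to matter. Otherwise we'll sample one defined leaf age.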